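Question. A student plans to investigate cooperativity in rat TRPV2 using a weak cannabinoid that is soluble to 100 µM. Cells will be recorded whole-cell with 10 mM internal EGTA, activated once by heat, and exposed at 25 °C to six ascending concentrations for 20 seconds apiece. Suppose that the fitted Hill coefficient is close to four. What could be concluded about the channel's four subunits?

Model answer. An equilibrium equation is being fitted to readings taken after brief, consecutive exposures. If a system adjusts slowly, later readings benefit from more elapsed time as well as a stronger stimulus, and the fit credits both to the stimulus.

Weak cannabinoid responses in rat TRPV2 can continue growing for minutes at room temperature despite earlier heat activation. The cause is unknown. Twenty-second readings would fall short of steady state, and if the early, low concentrations fall proportionally furthest short, the curve will be artificially steep. The student could mistake delay for cooperation among subunits. Even at equilibrium, a Hill coefficient does not count binding sites.

An interpretable slope requires responses that are both large enough and fast enough, and sensitization alone may supply only the size. The student should prime each cell once, without agonist, by ramping to about 60 °C at 5 °C/s, then run the entire series at a steady 42 °C, below the threshold for heat activation. Each concentration must stay on until the current is flat. After subtracting the primed 42 °C baseline, the student should interpret the fit only if the curve levels off by 100 µM, and report its parameters as apparent values for heat-primed channels at 42 °C.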